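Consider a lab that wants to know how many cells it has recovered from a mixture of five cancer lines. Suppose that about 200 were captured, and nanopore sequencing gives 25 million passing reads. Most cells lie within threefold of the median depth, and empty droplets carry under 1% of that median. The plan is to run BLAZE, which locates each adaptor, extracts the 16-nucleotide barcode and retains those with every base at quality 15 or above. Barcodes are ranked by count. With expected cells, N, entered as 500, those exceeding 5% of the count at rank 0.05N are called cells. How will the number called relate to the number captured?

If your count came out wrong despite good reads and clean empty droplets, the first suspect would be the guess of 500, because read quality checks cannot test it. That guess only selects the reference barcode, at rank 25. Among 200 cells, this is a well-covered real cell, at roughly 1.5 to 3 times the median depth. The cutoff is therefore about 7–15% of the median. Most cells sit above 33% and empty droplets below 1%, so it falls comfortably in the gap. Entering 200 would select rank 10 and raise it only modestly. The guess would need to approach 4,000 before the reference slipped off the real cells.

The other suspect would be sequencing errors turning abundant barcodes into apparent extra cells. But a single erroneous sequence would need to collect several percent of even a deep cell's reads. After Q15 filtering, errors are uncommon and spread across many variants, and BLAZE's check against the 10x barcode list removes most of those. The filter discards many reads, but with roughly 125,000 per cell beforehand, plenty remain, and broadly proportional losses lower the cutoff too.

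You should therefore call close to the 200 captured, with no pull towards 500. A few damaged or very RNA-poor cells may fall below the cutoff, and an occasional doublet will count as one. The plan is sound as it stands, and the barcode rank plot should show a sharp drop near rank 200.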